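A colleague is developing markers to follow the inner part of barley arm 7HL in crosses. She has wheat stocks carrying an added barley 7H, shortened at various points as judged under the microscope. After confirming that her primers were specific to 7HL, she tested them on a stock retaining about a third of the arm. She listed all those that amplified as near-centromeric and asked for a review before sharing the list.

Most people would first repeat the PCR with fresh DNA, perhaps adding one marker from the tip as a control. Neither secures this list. A broken chromosome can pick up a distal scrap too small to see, as happened in wheat line 4AL-13. Every extraction will contain that scrap, and a lone control will usually lie outside it.

She should add at least two independently derived stocks that keep more of 7HL, one ending just beyond her boundary. A marker stays on the list only if her original stock and all the longer ones carry it. If longer arms lack it, she should suspect a reattached piece and locate the marker using those stocks. One odd marker needs retesting, whereas many with the same pattern deserve a separate bin. A still shorter arm cannot decide the matter, since ordinary markers between the two breaks would be missing there too.

Shared marker content should also determine which stocks count as longer, because microscope estimates can misorder them. Her stock may well be sound, and this comparison is how she can check.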